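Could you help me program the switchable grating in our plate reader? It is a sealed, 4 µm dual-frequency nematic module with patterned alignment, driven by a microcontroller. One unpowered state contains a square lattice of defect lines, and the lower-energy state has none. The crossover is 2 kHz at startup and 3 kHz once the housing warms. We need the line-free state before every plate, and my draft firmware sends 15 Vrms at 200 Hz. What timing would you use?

I would change the waveform before tuning its duration. Your pulse turns the bulk director upright, but an energy barrier separates the two textures, and enough structure can survive for the lattice to regrow in patches afterward. Extra voltage does not dependably prevent this.

Have the controller ramp from 9 kHz down to 1 kHz at a constant amplitude, starting with 8 Vrms and about thirty seconds. Passing through crossover excites strong director fluctuations that tear up the lines. That range covers both your cold and warm crossovers, whereas a single frequency could miss. Stay at 1 kHz until the module is mostly vertical and free of lines, then cut the output.

The best ramp rate is not known, so set the timing with the module under a microscope. Cycle it repeatedly at both temperatures, viewing it after relaxation, with and without polarizers. Isolated domain boundaries are acceptable. If lattice patches appear, lengthen the ramp or raise the amplitude slightly, remembering that heating grows roughly as frequency times voltage squared.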